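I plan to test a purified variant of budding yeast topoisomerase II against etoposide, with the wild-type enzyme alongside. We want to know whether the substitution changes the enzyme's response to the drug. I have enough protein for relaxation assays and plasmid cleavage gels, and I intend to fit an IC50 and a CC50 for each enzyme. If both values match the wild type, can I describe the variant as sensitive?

Most people would just compare those midpoints, but neither shows how much DNA gets cut. An *E. coli* gyrase variant resists gepotidacin with no rise in either, while its maximal cleavage collapses. That pattern isn't established in yeast, so check your enzyme directly.

Titrate both proteins to drug saturation at equal enzyme concentrations. Express cleaved plasmid as a percentage of input, subtract each protein's drug-free value, and compare the plateaus without rescaling them. A collapse is evidence of resistance. Write "sensitive" only if the variant largely keeps both its potency and its net plateau.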